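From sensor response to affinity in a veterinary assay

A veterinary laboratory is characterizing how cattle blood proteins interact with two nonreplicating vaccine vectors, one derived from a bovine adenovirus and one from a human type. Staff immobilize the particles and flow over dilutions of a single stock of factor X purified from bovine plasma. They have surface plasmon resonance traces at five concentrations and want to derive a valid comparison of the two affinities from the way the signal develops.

The plasma origin matters, because active factor Xa may accompany factor X. At concentration C, response R follows dR/dt = kon·C·(Rmax − R) − koff·R, assuming an unchanging surface. Xa can disturb some adenovirus types selectively, possibly through capsid cleavage, so its effect need not cancel between vectors sharing a stock.

Therefore, block Xa covalently with 125 µM GGACK for 30 minutes on ice, dialyze, and remeasure both vectors on unused surfaces before calculating KD = koff/kon. The evidence is anecdotal, so check the effect against mock-treated stock on separate surfaces.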